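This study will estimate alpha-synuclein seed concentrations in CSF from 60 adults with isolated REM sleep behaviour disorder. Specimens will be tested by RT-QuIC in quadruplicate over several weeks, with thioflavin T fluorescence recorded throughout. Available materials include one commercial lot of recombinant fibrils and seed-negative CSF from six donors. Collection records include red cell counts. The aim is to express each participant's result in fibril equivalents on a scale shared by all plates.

**Calibrators.** Each plate will carry standards freshly diluted into seed-negative CSF from single-use concentrate. Freezing before and after dilution will be documented separately. A frozen water series would look consistent but could bias results downward, because one freeze and thaw can markedly shorten its lags, particularly at low concentrations. Five cycles shorten them further. Fibrils in CSF show no evident change.

**Donor effects.** We will add one fixed dose to each of the six negative fluids and to water. CSF can promote or suppress seeding depending on the laboratory, and equal doses can rise hours apart between donors. The run length will accommodate the slowest fluid. Participant values will be reported as approximate, together with the donor spread.

**Handling validation.** Evidence for the freezing effect is limited, so we will measure it locally. Complete series from 500 nM to 5 pM monomer equivalents, in water and in CSF, will undergo zero, one or five cycles of liquid nitrogen freezing and room-temperature thawing. Conditions will run together with replicate wells in three independent experiments. Unseeded controls must remain flat. Conclusions will not be extended to patient-derived seeds, other preparations, slow freezing or prolonged storage.

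**Scoring.** A blinded analyst will take lag as the final reading before departure from baseline and fit lag = a − b × log10(concentration) within the approximately linear range. The seeds' starting fluorescence will not be used to assess potency, because it can decline while activity increases.

**Bias.** With Δt defined as a condition's lag minus the calibrator's lag at equal dose, apparent/true concentration equals 10^(−Δt/b). Faster samples are overestimated, and faster calibrators cause underestimation. Slopes will also be compared, since a constant correction cannot remove a concentration-dependent shift.

**Blood.** Specimens containing red cells will receive extra run time and be flagged as possible underestimates, even when visually clear.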